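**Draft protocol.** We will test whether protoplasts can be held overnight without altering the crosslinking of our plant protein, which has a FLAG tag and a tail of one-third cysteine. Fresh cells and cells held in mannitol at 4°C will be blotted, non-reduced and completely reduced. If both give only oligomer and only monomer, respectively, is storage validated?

**Comments.** This infers no change from an outcome that may need very little input. Such outcomes survive large losses. In sea urchins, a brief burst of β-catenin production activates skeletal genes, so blocking all later production seems to leave them unaffected.

Here, a single disulfide probably keeps a subunit oligomeric. Storage could remove or add many others and still be approved. With so much cysteine, differences may emerge only on partial reduction.

1. Lyse both samples with N-ethylmaleimide, omitting reductant.
2. Start with 0, 1, 4, 10 and 30% β-mercaptoethanol, identically heated, since a nominally complete 4% may leave oligomers.
3. Judge storage using independent preparations, at a dose where fresh cells yield both monomer and oligomer.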